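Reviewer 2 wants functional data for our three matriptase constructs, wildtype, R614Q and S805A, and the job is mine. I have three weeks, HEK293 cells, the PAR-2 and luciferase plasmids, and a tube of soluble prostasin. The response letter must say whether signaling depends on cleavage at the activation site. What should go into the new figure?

Above all, I need to cotransfect full-length, active prostasin, anchor intact, along with HAI-1. R614Q signals that way in HEK293 cells, whereas soluble prostasin leaves it silent even while stimulating wildtype. Using only the tube, I could hand the reviewer a tidy figure with a false conclusion.

My mix for each well of a 24-well plate will be 100 ng each of prostasin, HAI-1, PAR-2 and the matriptase construct, 50 ng of serum response element firefly reporter and 20 ng of Renilla. HAI-1 stays the same everywhere. S805A already gives me dead matriptase, so I still need inactive S238A prostasin and single-protease wells.

I can put soluble treatment on the same plate, comparing each format with its own wells lacking matriptase. An R614Q signal only after cotransfection would show that the soluble assay misses real activity.

I mustn't write "fully functional" if the bars match, since modest induction and HAI-1's inhibition of cleaved matriptase could mask a gap. I'll build the figure around cotransfection and limit the claim to whether uncleaved matriptase supports signaling.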